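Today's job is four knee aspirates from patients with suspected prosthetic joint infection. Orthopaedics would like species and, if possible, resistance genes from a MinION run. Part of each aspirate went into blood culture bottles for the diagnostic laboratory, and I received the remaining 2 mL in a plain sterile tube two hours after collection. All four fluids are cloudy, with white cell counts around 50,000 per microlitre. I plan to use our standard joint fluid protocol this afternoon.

Our protocol starts with host depletion, so I should check that it earns its place. It generally does not for flagged blood culture bottles, where the organisms have multiplied until they supply most of the DNA. There the gain is only around 1.6-fold, and an impure extract can end the run.

My portions never entered a bottle. They contain about fifty million white cells per millilitre, each with roughly a thousand times the DNA of a bacterium. If the human fraction h is 0.99, the best possible gain, 1/(1−h), is a hundredfold. Direct extraction would spend almost the whole flow cell on the patients' genomes, so I will deplete as planned.

1. I will work on the fluids fresh, since freezing can rupture bacteria and expose their DNA to the nuclease. Sterile saline will serve as a negative control.
2. I will selectively lyse the human cells and digest their DNA according to the depletion kit's instructions.
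3. I will remove or inactivate the nuclease, then lyse the microbes and purify their DNA.
4. I will measure yield by fluorometry and read both absorbance ratios, remembering that these are unreliable in very dilute extracts. Impure samples will get a bead cleanup before they share a flow cell.
5. I will use PCR barcoding if too little DNA remains for a native library.
6. I will watch pore activity after loading, remove residual human reads, and classify the rest, judging each hit against the control.
7. I will divide each organism's sequenced bases by its genome size, aiming for 25× before interpreting resistance genes.

Some samples may yield a species name without reaching that depth, and for those I will report the gene search as incomplete. The diagnostic laboratory's cultures will provide both a check on my identifications and the susceptibility results.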